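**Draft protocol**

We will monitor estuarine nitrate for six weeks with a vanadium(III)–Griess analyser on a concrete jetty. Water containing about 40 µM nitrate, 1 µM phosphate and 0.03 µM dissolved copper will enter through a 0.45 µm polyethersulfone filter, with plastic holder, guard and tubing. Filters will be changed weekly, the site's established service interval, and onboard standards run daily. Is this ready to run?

**Comments**

Clogging is the first concern at most jetties, but the filter schedule is already established here.

The plan also compares raw water with clean standards, which misleads whenever the water carries enough of something that suppresses detection. Caterpillar secretions do this when they dim the light reporting a leaf's peroxide burst. The candidate here is copper, since copper intakes can make vanadium systems read 20–40% low, apparently through Cu(I) attacking the diazonium intermediate.

However, interference begins near 2 µM. This water holds over sixty times less, and the intake adds none. Copper gives no reason to alter the plan, so proceed as drafted.

1. Install the analyser with the specified intake.
2. Run the onboard standards daily and calculate nitrate as usual.
3. Change the filter weekly until recovery.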